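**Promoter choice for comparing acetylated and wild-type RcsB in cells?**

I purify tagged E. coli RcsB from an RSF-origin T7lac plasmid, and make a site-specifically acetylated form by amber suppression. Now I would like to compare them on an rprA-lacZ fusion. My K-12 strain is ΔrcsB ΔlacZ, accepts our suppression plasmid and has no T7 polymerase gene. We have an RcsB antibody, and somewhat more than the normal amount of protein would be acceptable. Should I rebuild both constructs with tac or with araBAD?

**Best answer**

Possibly neither. It seems as though T7lac should be dead or merely leaky in that strain, but on a high-copy backbone it can provide more regulator than the chromosome does, in amounts you can tune with IPTG. One pilot could spare you a week of rebuilding.

Introduce your current constructs and set up 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, with your usual suppression supplements. Sample at OD600 0.6 and probe for RcsB, normalizing to total protein. Include the rcsB-positive parent as the native reference.

Then read off a pair of doses giving equal bands. Suppression is inefficient, so wild type may need only low-micromolar IPTG while the amber construct needs vastly more. A shared dose could make low abundance look like inhibition by acetylation. Assay lacZ at your chosen pair, with vector-only cultures at both, and do not assume uninduced cells lack RcsB.

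Doses may not carry between systems, as the evidence is sparse. Switch promoters if your blot shows no protein or no response.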